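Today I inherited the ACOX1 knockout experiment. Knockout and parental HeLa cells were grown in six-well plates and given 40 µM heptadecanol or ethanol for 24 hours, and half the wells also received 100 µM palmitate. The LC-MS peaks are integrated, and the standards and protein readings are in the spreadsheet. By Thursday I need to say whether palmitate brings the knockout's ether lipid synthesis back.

My first instinct is to total the labeled ether lipids, but that would mix two different responses. When peroxisomal beta-oxidation is missing, palmitate nearly restores ether phosphatidylethanolamine (PE) and leaves ether phosphatidylcholine (PC) flat. In parental cells, it cuts ether PC labeling substantially. A total would mute the recovery, and part of the closing gap would just be my control falling.

So PE(O-39:7) will answer the question, and PC(O-37:4) gets its own secondary panel. I need to verify that both are abundant and accumulate with labeling time.

For each well, I divide the marker area by the area of its class's 14:0/14:0 standard, multiply by the standard amount, and divide by mg protein. Then I subtract the corresponding ethanol value, keeping arbitrary units.

I will show how far the knockout's PE marker rises with palmitate, beside both untreated and supplemented parental levels. Other labeled ether PE species should move with it. The evidence behind this expectation is narrow, so I will inspect both panels and claim only net incorporation at this dose and time.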